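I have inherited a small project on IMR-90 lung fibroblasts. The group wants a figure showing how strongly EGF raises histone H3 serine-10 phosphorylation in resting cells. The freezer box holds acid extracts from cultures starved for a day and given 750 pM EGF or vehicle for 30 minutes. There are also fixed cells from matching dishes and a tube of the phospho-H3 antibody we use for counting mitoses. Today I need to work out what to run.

That antibody was chosen for counting mitoses, and nothing tells me whether it tolerates dimethylation at lysine 9. Many do not. Since the detectable EGF increase in starved fibroblasts sits on K9-dimethylated tails, I could use up these extracts and see nothing, even with a beautiful positive control.

I'll order an H3K9me2S10ph antibody as my primary probe. Before thawing anything, I'll dot unmodified, K9me2, S10ph and dual-modified peptides at 0.5 and 1 µg, and accept it only if it binds the dual peptide alone.

Then I need parallel BSA-blocked membranes for the dual mark, our old antibody and total H3, each with its own dilution series to establish linearity. I'll normalize to H3 and express each mark relative to its vehicle mean. Looking for K9me2 loss would be useless, as that pool is hundreds of times larger.

The fixed cells can tell me whether cell cycle profiles match, since mitoses would inflate the signal. Not every lab finds this pattern, so I'll let both blots show me which form responds here.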